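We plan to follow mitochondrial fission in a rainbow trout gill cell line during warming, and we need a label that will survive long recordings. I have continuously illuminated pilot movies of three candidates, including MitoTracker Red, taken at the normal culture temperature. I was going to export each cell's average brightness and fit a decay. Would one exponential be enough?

Change what you measure before fitting anything. Light-damaged mitochondria can shed dye into the endoplasmic reticulum, where it still glows. A leaky label can therefore brighten the cell and beat a better one.

Recalculate an Otsu mask for each frame on a smoothed copy, making sure it follows only mitochondria. From the original images, compute [M(n) − B(n)]/[M(1) − B(1)], where M is the masked mean, B is cell-free background and n is the frame. Choose using this curve, with the whole-cell version overlaid. Separately track outside-to-inside brightness and mitochondrial width to reveal leakage and swelling.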